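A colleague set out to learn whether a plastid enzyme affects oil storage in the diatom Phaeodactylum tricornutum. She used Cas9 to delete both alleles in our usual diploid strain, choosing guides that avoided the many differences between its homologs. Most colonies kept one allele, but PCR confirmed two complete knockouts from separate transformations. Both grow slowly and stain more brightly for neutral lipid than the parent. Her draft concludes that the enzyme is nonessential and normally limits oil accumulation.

Accepting this draft could label a necessary enzyme dispensable and credit it with an oil phenotype caused by other variants. Editing can make long chromosome stretches homozygous. If only cells with this loss of heterozygosity (LOH) tolerate the deletion, every independent knockout will carry it. Matching clones and correct PCR bands therefore settle neither claim. How often this happens is uncertain, so she should check her own lines.

First, she should tally transformations and recovered genotypes. Scarce knockouts are a warning, although plentiful ones would not exclude LOH.

Second, and most importantly, she should sequence the genomes of both knockouts and their immediate parent, together with single-allele deletions and unrelated edits made the same way. At every site heterozygous in the parent, she should plot alternate reads divided by total reads against chromosome position. Runs that move from about 0.5 to 0 or 1 mark LOH. The gene's flanks deserve a close look, because tracts can be shorter than a kilobase.

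Third, she should estimate copy number in windows of roughly 500 bases, as 2 × window depth / median nuclear depth. Within a tract, a value near two means copy-neutral LOH, and a value near one means a lost copy. Values near three reveal gains. Normal depth alone clears nothing.

Fourth, she should compare tract boundaries and retained haplotypes. LOH that is just as frequent in controls implicates the procedure. LOH restricted to knockouts, particularly with the same haplotype, suggests selection, although two clones can match by chance.

If the knockouts keep parental heterozygosity and show nothing else suspect, she can report dispensability under her culture conditions. If both carry large tracts, she has shown viability only in that altered background. Testing essentiality then requires shutting off a covering copy in verified heterozygous cells and sequencing survivors. For the oil claim, she should compare each knockout with its own add-back. Rescue would establish a role in that background without showing that the parent can survive the deletion.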